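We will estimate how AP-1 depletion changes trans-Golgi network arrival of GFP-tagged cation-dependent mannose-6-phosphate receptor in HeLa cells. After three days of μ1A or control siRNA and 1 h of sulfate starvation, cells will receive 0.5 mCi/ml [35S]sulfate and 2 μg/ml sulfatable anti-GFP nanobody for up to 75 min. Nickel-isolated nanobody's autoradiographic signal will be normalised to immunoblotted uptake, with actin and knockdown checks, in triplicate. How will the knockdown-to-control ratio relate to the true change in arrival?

Dividing by uptake corrects for differences in surface receptor and nanobody capture. The resulting ratio measures arrival only if each arriving nanobody has the same chance of being labelled in both groups.

That assumption is doubtful because AP-1 also packages this receptor for export from the trans-Golgi network. After depletion, an arriving receptor is likely to stay longer near the sulfotransferases. Unless sulfation is essentially complete on one normal passage, which cannot be assumed, signal scales roughly with arrival multiplied by residence time. For illustration, halved arrival with doubled residence would give a ratio near one. The bias can therefore be as large as the effect sought, and neither actin nor knockdown blots would reveal it.

Three days of depletion could also alter sulfate uptake or sulfotransferase capacity. This is less predictable and probably secondary, and labelling of an AP-1-independent secretory substrate would check it.

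The ratio will most likely overstate arrival in depleted cells, understating any transport defect, and it may reach or exceed one despite reduced arrival. It should be reported as sulfation per internalised nanobody. Estimating arrival requires a separate measure, such as imaging initial nanobody entry into the trans-Golgi network together with its exit rate. Rapid AP-1 inactivation would limit adaptation, although it would not by itself remove the export effect.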